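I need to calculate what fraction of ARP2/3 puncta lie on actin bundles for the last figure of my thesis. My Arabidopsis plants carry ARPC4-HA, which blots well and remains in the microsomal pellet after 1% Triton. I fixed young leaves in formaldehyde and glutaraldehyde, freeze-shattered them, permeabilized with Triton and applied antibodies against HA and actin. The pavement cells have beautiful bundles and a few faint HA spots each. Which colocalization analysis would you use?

Prepare new leaves, crosslinking them with MBS before and during aldehyde fixation. Strong actin with little HA suggests that antibodies got in but the complex washed out, so you could be measuring an unrepresentative remnant. Triton resistance in a pellet does not guarantee retention in fixed cells. MBS ties amines to thiols and lets you use dilute Triton afterward, whereas simply switching to saponin is untested.

Make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Dissolve the MBS in dry DMSO and dilute it at the last moment. Tris, glycine and thiols consume it, so keep them out of your fixatives. Work at room temperature.

1. Soak the leaves for 20 minutes in PEM with 400 µM MBS and 0.05% Triton, with no aldehyde yet.
2. Move them for an hour into PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Give them two 10-minute washes in PEM with 0.05% Triton.
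4. Blot them, freeze them between slides in liquid nitrogen, and shatter them between cold blocks.
5. Rock the fragments gently for an hour in PBS with 0.1% Triton.
6. Give two five-minute washes in PBS with 0.05% Triton and 50 mM glycine.
7. Apply both primaries in that buffer overnight at 4°C, then wash and add your usual secondaries.

The case for MBS is qualitative and comes from one laboratory, so include leaves without MBS and untagged leaves, keeping the microscope settings constant. Look for granular staining, a nuclear pool and puncta roughly 0.4–4 µm across.

In actin-positive cells, divide the number of cytoplasmic puncta touching bundles by the total number of cytoplasmic puncta. Compare that fraction with random placement within the cytoplasm, treating plants as replicates. Describe the result as association, because contact does not establish active nucleation.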